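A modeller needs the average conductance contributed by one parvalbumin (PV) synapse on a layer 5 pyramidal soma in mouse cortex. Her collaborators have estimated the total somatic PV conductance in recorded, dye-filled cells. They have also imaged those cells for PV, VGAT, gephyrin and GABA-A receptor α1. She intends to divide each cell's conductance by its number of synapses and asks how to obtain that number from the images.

Suppose a soma carries N synapses, and a fraction p show detectable gephyrin. Counting PV–gephyrin pairs yields pN. For total conductance G, the estimate becomes G/(pN), which is too large by 1/p.

At somatic inhibitory synapses p is roughly 0.65–0.8, so the inflation is about 25–55%. The missed synapses tend to be small and cannot be assumed silent. Because p varies between cells, no constant repairs the estimate.

Counting all touching boutons yields N + B, where B represents bystanders contacting other cells. Estimating N therefore requires postsynaptic evidence other than gephyrin.

With gephyrin hidden, find all PV-positive, VGAT-positive appositions, checking sensitivity to the size cutoff. Keep those with α1 between bouton and soma, calibrating the distance against shifted channels. Divide G by that count. Afterwards, score gephyrin through every plane, and report appositions, N and p per cell and animal.

The range for p rests on sparse evidence, and findings vary across laboratories. Since she needs an absolute N, she should verify some contacts, especially gephyrin-negative ones, by serial electron microscopy.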